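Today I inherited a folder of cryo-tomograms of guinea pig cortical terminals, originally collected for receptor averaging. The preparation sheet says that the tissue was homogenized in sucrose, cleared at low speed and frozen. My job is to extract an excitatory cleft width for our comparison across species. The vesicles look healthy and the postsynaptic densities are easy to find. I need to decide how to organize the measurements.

I should measure terminals with a sealed postsynaptic sac separately from those carrying an open scrap of membrane. That means following every membrane through the slices first, with a third column for doubtful cases. Healthy vesicles and densities cannot reassure me, because open contacts can look fine and still be nearly a third too wide. Sealed ones should lie near intact spacing, making them my built-in control. I am extrapolating from sparse rat evidence, so I will check the difference in each preparation and seek intact guinea pig synapses before calling the sealed value native.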